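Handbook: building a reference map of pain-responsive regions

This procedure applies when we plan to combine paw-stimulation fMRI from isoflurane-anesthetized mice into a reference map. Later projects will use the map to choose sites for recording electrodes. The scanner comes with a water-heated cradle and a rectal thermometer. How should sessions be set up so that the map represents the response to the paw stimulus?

1. Suspend each mouse on a grid in a chamber with 36.0 °C air, heating floor and shell separately. This eliminates the belly contact of 45 °C or more that cradles can produce, which might distort the map.
2. Hold rectum, back and belly at 36.3 ± 0.5 °C, because rectal readings alone miss hot contact.
3. Before accepting cradle scans, measure directly over the pipes, where contact is hottest, with probes calibrated in the magnet. If any site reaches about 40 °C, build the map from chamber scans.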